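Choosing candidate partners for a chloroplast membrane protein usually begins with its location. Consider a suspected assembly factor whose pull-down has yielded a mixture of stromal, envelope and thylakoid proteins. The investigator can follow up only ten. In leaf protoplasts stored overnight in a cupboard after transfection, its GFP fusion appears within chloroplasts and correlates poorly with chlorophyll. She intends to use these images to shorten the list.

Repeat the localization with illuminated cells before discarding any candidate. Divide washed, transfected protoplasts in W5 between growth light and darkness for 12 hours at 22 °C. For overnight work, reverse the donors' 12-hour light and 12-hour dark cycle, since incubation during their day gives more healthy cells.

The cupboard images are insufficient because chloroplasts keep importing protein in darkness while delivery to thylakoids may stop. Filtering on the resulting stromal pattern could remove the true partners.

Include an inner envelope marker, run a soluble stromal marker under both conditions, and correlate the fusion with chlorophyll and the envelope marker in about 16 cells per plate. A chlorophyll correlation that rises from near zero to roughly 0.7 in light, with no such shift in the stromal marker, favors the thylakoid candidates. Where the plates agree, either can guide the shortlist. Both are needed because light dependence has not been established across thylakoid proteins generally. Overlap indicates association only, and insertion and binding require biochemical evidence.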